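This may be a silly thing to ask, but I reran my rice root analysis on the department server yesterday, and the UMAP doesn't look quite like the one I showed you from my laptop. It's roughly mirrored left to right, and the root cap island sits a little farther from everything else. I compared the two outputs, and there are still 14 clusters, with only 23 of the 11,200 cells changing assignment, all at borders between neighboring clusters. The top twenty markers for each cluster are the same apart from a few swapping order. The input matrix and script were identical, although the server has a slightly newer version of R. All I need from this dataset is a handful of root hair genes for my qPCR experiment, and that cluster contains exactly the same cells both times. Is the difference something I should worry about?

No, there's nothing to worry about, and you can go ahead with your root hair genes.

A UMAP's orientation is arbitrary, so a mirror image means the same thing, and the gaps between separate islands aren't reliable measures of how different the cells are. Different R versions, packages or numerical libraries can change the layout even with the same seed. Your comparison was the right one to make: only 0.2% of cells moved, all at borders, and the root hair cluster is identical.

Pick one run and save its object along with the output of sessionInfo(), so your figures and gene list come from the same place. From its root hair markers, choose five or six that are well expressed, detected in a large share of that cluster and nearly absent elsewhere. Specificity matters most if you're extracting whole roots, where other cell types supply most of the RNA.

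For the qPCR, aim for products of 80 to 150 bases, spanning an exon junction where possible, and check the primers against the rice genome, since many root hair genes belong to large families. Use two stable reference genes and at least three biological replicates. Harvest the same length of root each time and handle it gently, because the hairs break off easily.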